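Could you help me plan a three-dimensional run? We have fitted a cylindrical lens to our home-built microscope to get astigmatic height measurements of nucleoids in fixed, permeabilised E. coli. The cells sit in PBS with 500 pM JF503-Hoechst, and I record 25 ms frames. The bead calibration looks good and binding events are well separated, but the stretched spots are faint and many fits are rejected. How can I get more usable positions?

The PBS stands out, because astigmatic fitting needs photons and this probe is dimmer there. Replace it with fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, adjusted to pH 8.0 after adding MEA. Keep the probe concentration unchanged. Binding already supplies the blinking, so thiol may seem pointless or harmful, but this recipe brightens events while leaving their duration similar. Expect up to roughly twice the signal. The axial benefit needs checking, so compare photons per frame and height scatter in the same cells, washing three times between buffers.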